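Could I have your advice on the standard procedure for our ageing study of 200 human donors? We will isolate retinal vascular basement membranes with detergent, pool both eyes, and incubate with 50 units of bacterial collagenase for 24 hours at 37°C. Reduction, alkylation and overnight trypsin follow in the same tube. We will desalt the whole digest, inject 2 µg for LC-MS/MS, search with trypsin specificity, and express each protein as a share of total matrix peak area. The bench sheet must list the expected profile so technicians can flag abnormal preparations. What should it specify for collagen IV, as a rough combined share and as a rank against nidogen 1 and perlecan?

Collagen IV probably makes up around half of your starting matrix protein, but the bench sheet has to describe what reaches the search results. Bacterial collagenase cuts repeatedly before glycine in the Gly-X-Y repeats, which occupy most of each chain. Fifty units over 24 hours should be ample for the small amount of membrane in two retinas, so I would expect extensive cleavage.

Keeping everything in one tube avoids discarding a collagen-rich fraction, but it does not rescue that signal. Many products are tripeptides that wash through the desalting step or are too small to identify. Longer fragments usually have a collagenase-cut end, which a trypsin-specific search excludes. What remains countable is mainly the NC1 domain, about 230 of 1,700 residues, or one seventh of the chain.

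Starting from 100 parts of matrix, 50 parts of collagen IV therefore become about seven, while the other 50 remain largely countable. As the helices are cut, the network falls apart and releases its NC1 domains into the tube, where reduction and alkylation open them to trypsin. Every chain supplies one, so the roughly 12% from this sum needs no obvious further discount. Would a single competitor have as much? The other 50 parts are divided among several laminin chains, perlecan, nidogens and many smaller contributors. Collagen IV can lose most of its sequence and still lead any one of them.

The actual order depends on abundances and peptide responses that I cannot calculate. When measured experimentally after this digest, collagen IV tends to give about 15 to 20% of matrix signal, perlecan up to about a tenth, and nidogen 1 a few percent. That rests on few donors, so compare it with your first preparations.

Specify collagen IV as a leading component, roughly 15 to 20% of matrix peak area with a few points' leeway, well above nidogen 1 and comparable to or above perlecan. Flag values near nidogen 1 and check those digests for insoluble residue, since solubilization may have failed.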